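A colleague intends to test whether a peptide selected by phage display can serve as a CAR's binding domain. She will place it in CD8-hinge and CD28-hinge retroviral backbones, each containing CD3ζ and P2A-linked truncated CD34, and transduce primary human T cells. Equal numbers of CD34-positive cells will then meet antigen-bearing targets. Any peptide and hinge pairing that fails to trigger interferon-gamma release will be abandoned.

A quick negative could condemn a usable peptide and hinge pairing when the cells simply contain too little of it. One peptide-binder CAR in this very system shows the danger. With a CD8 hinge and the P2A-CD34 cassette, it is poorly expressed and gives no significant interferon-gamma response, even with most cells CD34-positive. It functions when the cassette is absent, while the CD28 version functions in both formats. Whether her peptide will behave similarly cannot be predicted from that one construct.

The plan needs an anti-CD3ζ western blot ahead of normalization. The antibody recognizes the signaling domain, so she needs no reagent for the new peptide. She should lyse five million cells from each actual test culture, at similar CD34 percentages, and run equal protein alongside untransduced lysate. An antibody concentration of 0.2 µg/mL works, with GAPDH to control loading. The receptor appears above native CD3ζ.

With comparable receptor bands, her plan can proceed. With a missing or much weaker band, she should keep the peptide and retest both hinges in vectors lacking the marker cassette.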